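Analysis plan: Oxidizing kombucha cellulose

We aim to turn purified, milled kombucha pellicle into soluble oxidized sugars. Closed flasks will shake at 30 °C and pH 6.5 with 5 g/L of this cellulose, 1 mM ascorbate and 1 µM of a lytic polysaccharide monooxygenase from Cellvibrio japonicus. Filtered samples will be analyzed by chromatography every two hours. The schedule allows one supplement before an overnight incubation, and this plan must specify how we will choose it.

Oxidized sugars accumulate only while working enzyme and reductant are both present, so losing either produces the same flat curve. For mgLPMO10 and ScLPMO10C, related enzymes, stalls on microcrystalline cellulose at 50 °C with 1 mM ascorbate are reversed by fresh enzyme. Ascorbate restarts nothing there, and it reduces the benefit of new enzyme. Should our system behave likewise, routine ascorbate feeding would cost us product. We will therefore choose by direct comparison.

Once two successive samples show no increase, we will divide a well-mixed flask among replicate tubes. These will receive buffer, 1 µM enzyme, 1 mM ascorbate, or both supplements, at matching final volumes. After about 20 hours, we will filter, quantify soluble oxidized products and subtract the buffer value.

A single supplement will be adopted if it restores production and at least equals the pair. If the pair is best, we will use both. If none helps, we will examine cellulose, oxygen, pH, temperature and enzyme stock. Otherwise, subsequent flasks will receive the winning supplement.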